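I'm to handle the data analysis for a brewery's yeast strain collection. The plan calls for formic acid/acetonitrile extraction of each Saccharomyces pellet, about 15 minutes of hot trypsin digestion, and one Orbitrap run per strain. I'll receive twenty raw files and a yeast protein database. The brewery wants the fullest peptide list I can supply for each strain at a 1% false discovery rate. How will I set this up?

Ordinarily I would allow two missed cleavages and judge the digest from the peptides that came back, but that reasoning is circular. The software never considers a sequence with three or more uncut sites, so the report could look respectable while omitting most of what is identifiable.

That happens with Gram-negative bacteria extracted this way and digested briefly with heat. There, moving the limit to five typically multiplies peptide identifications by two or three. Whether yeast searched against a small database behaves likewise is an open question, which my own files can answer.

I'll begin at five, with a 6,000 Da mass ceiling and length and charge ranges that accommodate big peptides. Then I'll repeat a few representative files at four, three and two. The error rate stays at 1% and every other parameter stays put, so any difference belongs to the limit.

If the wider searches bring substantially more peptides, all twenty strains get the higher limit. If they bring the same number or fewer, all twenty get two.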